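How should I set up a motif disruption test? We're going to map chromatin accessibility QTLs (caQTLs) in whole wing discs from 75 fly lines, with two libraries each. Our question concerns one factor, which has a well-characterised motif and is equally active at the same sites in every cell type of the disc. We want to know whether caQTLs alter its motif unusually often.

Several cell types feeding into one statistic can be trouble, since a response limited to one is muted by the others. That is how pooled caQTL tests miss lineage-specific factors, and why people seeking those restrict both caQTLs and controls to each cell type's regions, taken from a single-cell atlas.

For that to happen, though, the factor's activity has to differ among cell types. Yours acts equally at the same sites in all of them, so no cell type holds a concentrated signal for the rest to obscure.

Use the ordinary pooled comparison. Take all caQTLs and tested, non-associated SNPs from all peaks, score both alleles for your motif, and run Fisher's exact test on altered versus unaltered counts.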